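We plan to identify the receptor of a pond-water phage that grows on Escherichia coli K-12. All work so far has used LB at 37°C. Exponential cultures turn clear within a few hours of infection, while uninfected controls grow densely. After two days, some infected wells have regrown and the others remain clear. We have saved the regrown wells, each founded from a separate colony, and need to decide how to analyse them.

A change of medium is worth seeking when the parent survives infection, perhaps because it displays too little receptor, and crowds out resistant mutants. Here the parent clears in LB, so selection already works and we will proceed in LB.

We will streak one survivor per well three times, confirm resistance, and sequence these isolates with their parent. Adsorption assays and complementation, also in LB, will test candidate genes. Medium effects are inconsistent across laboratories, so each retest will include the parent to check that it still clears.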